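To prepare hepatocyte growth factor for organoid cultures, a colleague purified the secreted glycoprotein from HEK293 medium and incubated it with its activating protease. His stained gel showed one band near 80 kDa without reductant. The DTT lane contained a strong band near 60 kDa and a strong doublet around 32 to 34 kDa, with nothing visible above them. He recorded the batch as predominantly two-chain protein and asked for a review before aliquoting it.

His conclusion is sound. A reducing gel becomes misleading when the whole argument for cleavage is that one large band has moved down a little, with the departing partner merely assumed. Soluble truncated α2δ-1, for example, can run about 20 kDa lower in DTT while most molecules remain a single chain. That pattern calls for tracking the C-terminus and comparing intact masses.

Here, both products are in plain view. The 60 kDa band fits the growth factor's α chain, and the doublet fits the usual differently glycosylated forms of its β chain. Both stain strongly and appear only on reduction. Uncut precursor would run near 90 kDa in the reduced lane, where he sees nothing. The gel therefore shows the protein separating into its two expected chains.

He can keep the description "predominantly two-chain", attach the gel image and aliquot the batch as planned. His wording already allows for traces of precursor below the stain's detection limit, and this question needs no extra blot or mass measurement.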